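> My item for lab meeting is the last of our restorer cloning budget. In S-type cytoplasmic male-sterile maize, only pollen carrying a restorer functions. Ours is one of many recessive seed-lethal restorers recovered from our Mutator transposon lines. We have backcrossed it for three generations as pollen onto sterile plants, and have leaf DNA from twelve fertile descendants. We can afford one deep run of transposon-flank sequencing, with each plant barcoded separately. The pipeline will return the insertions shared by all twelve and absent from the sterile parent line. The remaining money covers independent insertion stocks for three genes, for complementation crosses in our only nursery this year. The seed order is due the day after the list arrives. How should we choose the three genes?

The choice can only be as good as the list, so the first question is whether the causal insertion must occur in all twelve plants. Fertility shows that a plant has some restorer. This one is among many recovered from Mutator lines, which suggests a large mutational target, and each backcross strongly selects any new restorer arising in pollen that lacks the original. Some fertile descendants could therefore be true noncarriers.

Their frequency cannot be calculated from these facts, but the filter is very sensitive to it. At a hypothetical 5% per plant, demanding twelve matches loses the causal insertion nearly half the time. Allowing two absences retains it about 98% of the time, while admitting only about 2% of unlinked heterozygous insertions among siblings. Extra read depth cannot provide that protection.

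The pipeline should therefore return insertions present in at least ten plants and absent from the sterile parent, with the carriers identified. Absences confined to one pedigree branch should count as one possible event. The three orders should go to genes combining high concordance, a likely disruptive insertion and a mitochondrial role, as befits a cytoplasmic sterility. One or two missing plants should not veto a strong candidate. Those plants may carry different restorers, so the complementation crosses should use PCR-confirmed carriers.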